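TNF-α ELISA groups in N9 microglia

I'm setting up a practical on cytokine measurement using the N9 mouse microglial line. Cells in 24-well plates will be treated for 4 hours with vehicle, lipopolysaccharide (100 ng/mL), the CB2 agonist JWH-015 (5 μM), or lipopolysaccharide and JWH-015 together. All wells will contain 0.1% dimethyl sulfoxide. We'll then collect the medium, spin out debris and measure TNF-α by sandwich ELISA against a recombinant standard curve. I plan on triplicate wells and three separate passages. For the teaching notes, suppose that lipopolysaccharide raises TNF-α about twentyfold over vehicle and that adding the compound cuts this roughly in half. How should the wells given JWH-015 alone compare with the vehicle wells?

Let's start with what the plate detects, which is TNF-α that has accumulated in the medium over four hours. Resting N9 cells release little, so if we call vehicle one unit, lipopolysaccharide gives twenty and the combination about ten. The compound is damping an induced response. Without lipopolysaccharide, there is little of that response to damp, and we have no good reason to expect a CB2 agonist to start one. The solvent is matched throughout, so it shouldn't separate the groups.

Could we get the same pattern with no CB2 involvement? At 5 μM, JWH-015 can act at other targets, including CB1, and fewer healthy cells would also secrete less. For toxicity to explain the halving, though, we'd need to lose roughly half the secretory capacity within four hours, which is unlikely at this dose. Off-target signalling is more plausible, but it affects how we explain the suppression and hardly changes our prediction for unstimulated wells. A viability check and a CB2 antagonist would be useful if we wanted to claim a mechanism.

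We should also ask whether the assay could see a small basal change. Vehicle wells will probably lie near the bottom of the standard curve, where small absorbance differences become large percentages. Even a true halving would amount to just half a unit, against the ten units lost in stimulated wells, and could easily go unresolved.

For the teaching notes, we should expect JWH-015 alone to look about the same as vehicle, with both low and far below either lipopolysaccharide group. That arm shows that the compound doesn't itself provoke appreciable TNF-α release. If readings fall below the lowest reliable standard, we should have students report them as below the quantification limit, without calculating a percentage change.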